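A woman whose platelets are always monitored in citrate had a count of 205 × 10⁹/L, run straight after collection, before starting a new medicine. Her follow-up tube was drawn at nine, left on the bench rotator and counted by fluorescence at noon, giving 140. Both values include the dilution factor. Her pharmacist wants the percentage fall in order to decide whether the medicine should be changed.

Clumped platelets escape counting, so measured = fresh × (1 − loss). Over three hours, citrate loses roughly 15% standing, but gentle rotation doubles that to about 30%, beyond a routine 10–20% allowance.

Rearranging gives fresh ≈ 140 / 0.70 = 200, which is probably normal. The fall is then (205 − 200) / 205, about 2% instead of 32%. Individual losses vary widely, so count a new sample immediately before changing treatment.

Substituting magnesium sulfate helps only if the tube stands still, since rotation costs it about as much. EDTA counts barely move.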